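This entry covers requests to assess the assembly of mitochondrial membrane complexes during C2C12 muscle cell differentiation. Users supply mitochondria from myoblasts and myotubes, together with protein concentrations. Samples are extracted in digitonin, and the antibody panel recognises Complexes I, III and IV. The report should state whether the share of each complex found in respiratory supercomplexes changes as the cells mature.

Most people would reach for blue-native PAGE, and here that is correct.

1. Confirm the targets. Coomassie can detach F1 from Fo, so ATP synthase assembly needs high-resolution clear-native PAGE, but this panel does not measure that enzyme.
2. Match digitonin-to-protein ratios, because solubilisation affects supercomplex recovery.
3. Add Coomassie G-250 and run cold as usual, since these supercomplexes tolerate the method.
4. Probe separately for each complex, because their bands overlap.
5. Report supercomplex signal over total lane signal, which allows an approximate comparison despite changes in abundance.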